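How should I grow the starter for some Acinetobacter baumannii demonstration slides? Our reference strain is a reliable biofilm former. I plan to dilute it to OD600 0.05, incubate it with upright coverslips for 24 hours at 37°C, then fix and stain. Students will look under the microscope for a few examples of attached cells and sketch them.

Your ordinary shaken overnight culture is the obvious candidate, so ask whether its effects survive dilution. Earlier growth conditions often do influence later behaviour, and in this species a static starter gives much more biofilm on glass than a shaken one at matched OD.

That difference becomes costly when you need plenty of biomass, for instance to measure how much a cleaner removes. Your students only need to find some attached cells, and shaken starters still give usable biofilm.

So put a fresh colony into broth and shake it overnight at 37°C as usual. Dilute to 0.05, stand each coverslip in 3 mL, and fix and stain the next day.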